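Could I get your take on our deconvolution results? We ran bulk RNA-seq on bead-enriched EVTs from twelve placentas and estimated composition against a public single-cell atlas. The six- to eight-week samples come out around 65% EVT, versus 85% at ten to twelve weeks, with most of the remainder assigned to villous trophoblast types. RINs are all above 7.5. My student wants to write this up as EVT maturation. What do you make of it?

My best bet is a difference in enrichment purity, so I wouldn't call it maturation yet. Deconvolution estimates composition, and younger samples may simply carry over more villous cells. Immature column EVTs could also be misassigned as cytotrophoblast, which would be closer to your student's idea.

- Check the eluates by flow for HLA-G and EGFR. A separate HLA-G-negative, EGFR-positive population tracking the villous estimate indicates carryover.
- Inspect fresh eluates microscopically with Hoechst. Large, multinucleated syncytial fragments stain weakly for HLA-G, so beads can capture them and flow may miss them. Remove any by size before lysis.
- Look at markers in your existing data. CYP19A1 and CGB suggest syncytial fragments, whereas NOTCH1 and ITGA2 suggest proximal column cells.
- Rerun against an atlas that resolves column states and syncytium, and check that age isn't confounded with preparation batch.

If the shift persists within sorted, mononucleated EVTs from a few donors per age, maturation becomes defensible. Otherwise, report it as composition.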